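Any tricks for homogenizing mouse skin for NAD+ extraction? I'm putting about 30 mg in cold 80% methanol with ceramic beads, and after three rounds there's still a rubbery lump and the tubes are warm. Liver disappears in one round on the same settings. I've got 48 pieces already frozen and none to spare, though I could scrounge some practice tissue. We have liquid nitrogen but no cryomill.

I'd pulverize the skin under liquid nitrogen before it sees any solvent. Dermal collagen resists beads, and methanol toughens it further. The warming matters too, since surviving enzymes can consume NAD+ inside the lump.

Chill a steel tissue pulverizer or a mortar and pestle in liquid nitrogen, then crush each piece to powder without letting it thaw. With only 30 mg, you may lose less by folding it into heavy foil and hammering it between two chilled metal blocks, refreezing between blows and watching for tears. Transfer the powder with a chilled spatula into a cold, preweighed tube and weigh quickly so you can normalize to what you recovered. Let all the nitrogen evaporate before capping.

Add about 600 µL of 80% methanol chilled on dry ice, with labeled NAD+ internal standard if you're using LC-MS. Beat for two or three bursts of 20 seconds, cooling on dry ice between them. A few 2.8 mm steel or zirconia beads in reinforced tubes work much better than fine beads. Spin at about 16,000 g for 10 minutes at 4°C and keep the supernatant at minus 80°C. A fine, fibrous pellet is normal, because collagen won't dissolve.

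If crushing is awkward, cut 20 to 30 µm cryostat sections into a cold tube, keeping mounting compound out of the sample. Mincing finely in ice-cold 0.5 M perchloric acid before beating also works for NAD+, though it destroys NADH and needs neutralizing.

Practice on skin of similar age and site, clipped before freezing. Extract the pellet a second time, and if that yields less than about a tenth of the first extract's NAD+, one extraction will do. Otherwise, pool two for every sample. Then run the 48 in batches of six to eight, with experimental groups mixed across batches.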